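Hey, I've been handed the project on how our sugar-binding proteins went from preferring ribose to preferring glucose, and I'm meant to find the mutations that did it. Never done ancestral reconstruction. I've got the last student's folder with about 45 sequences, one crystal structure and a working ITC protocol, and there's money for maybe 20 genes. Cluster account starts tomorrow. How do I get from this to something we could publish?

Aim to resurrect the ancestors on either side of the switch, then find the substitutions that convert one into the other. Hold off ordering genes until the tree is solid.

1. Expand the 45 sequences to all usable homologs, including close outgroups and early-branching members of each group. Sparse sampling can merge later, independent gains of a residue into one ancient change. Meanwhile, reproduce the ITC with one known ribose binder and one glucose binder.
2. Align with MAFFT (L-INS-i for up to a few hundred sequences), remove signal peptides and fragments, and check gaps against the structure.
3. Run IQ-TREE with model selection and 1,000 ultrafast bootstraps. Root with the outgroups and map known preferences to locate the switch.
4. Reconstruct ancestors with IQ-TREE or PAML, handling gaps separately so that they don't acquire spurious insertions. Map candidate substitutions across the tree, watching for repeated origins, and subsample to check that their placement settles as sequences are added.
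5. Spend about six genes on ancestors around the switch, four on informative modern proteins and four on alternative ancestors carrying runner-up residues with posteriors above 0.2. Reserve six.
6. Measure both sugars in triplicate. These proteins often copurify with sugar, so dialyse extensively or unfold and refold them.
7. Test substitutions on the switching branch by mutagenesis, starting near the pocket. If there are dozens, swap groups first.

A publishable result is a small set that switches preference, reverses it in the descendant and works in the alternative ancestors. That shows sufficiency, so call it the likely historical cause only if its placement also holds. An intermediate that binds both sugars would be interesting too.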